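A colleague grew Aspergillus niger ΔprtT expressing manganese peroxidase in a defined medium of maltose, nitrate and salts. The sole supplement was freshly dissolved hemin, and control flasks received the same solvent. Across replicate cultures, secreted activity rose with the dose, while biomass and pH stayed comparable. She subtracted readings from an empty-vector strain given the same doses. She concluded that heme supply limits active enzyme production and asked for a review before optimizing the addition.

Her conclusion is reasonable. A supplement response becomes ambiguous when the supplement is hemoglobin, which delivers grams of protein along with its heme. In that case, soy protein or skim milk at about 5–7.5 g/L can give the same boost, even in a ΔprtT strain, and a weak albumin control can wrongly leave heme with the credit.

These flasks received hemin alone. There is no added protein to explain the increase, and her controls cover both the solvent and any assay signal from hemin itself. She does not need a protein panel to interpret the result.

She should proceed with ordinary dose optimization. That means extending the hemin series until the response levels off, sampling daily for four days, and comparing background-corrected activities at matching times. She can then adopt the lowest dose that reaches the plateau. Work on the host's heme supply is also justified.

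Hemin helps in some laboratories and fails in others, so she should confirm the chosen dose with a new stock and recheck it whenever the strain or medium changes.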